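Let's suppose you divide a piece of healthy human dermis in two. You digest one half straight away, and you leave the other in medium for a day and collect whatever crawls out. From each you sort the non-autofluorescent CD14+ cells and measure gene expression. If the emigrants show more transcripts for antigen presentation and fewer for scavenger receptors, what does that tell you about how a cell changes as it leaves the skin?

Compare CD14+CD1c+ cells from both preparations before you call that maturation. Your CD14 gate holds two transcriptionally different subsets, one CD1c+ and dendritic-like, the other CD1c− and macrophage-like. Digestion releases both. After a day of culture, though, the emigrants can be essentially all CD1c+, with the others left in the tissue. You would then be comparing a mixture with one of its ingredients, and scavenger receptor transcripts could fall without any cell changing.

So add CD1c to your panel, set its boundary in each preparation with a fluorescence-minus-one control, and keep the negative fraction. Direct evidence for retention is thin, and labs get different results. In two or three donors, count both subsets in a fresh digest, among the emigrants, including those stuck to the dish, and in a digest of the leftover tissue.

Even a difference within matched cells may come from isolation or culture. If the negatives stay behind in roughly their starting numbers and the emigrants are positive, use the CD1c+ comparison. If many negatives emigrate, confirm each subset with other markers and analyse it separately.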